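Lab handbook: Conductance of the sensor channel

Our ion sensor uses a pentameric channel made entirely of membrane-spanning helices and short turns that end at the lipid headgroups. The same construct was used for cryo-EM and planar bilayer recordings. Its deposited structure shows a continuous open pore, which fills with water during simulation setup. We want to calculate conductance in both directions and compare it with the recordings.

Use the deposited coordinates as the restraint reference. That choice causes trouble when a channel has a bulky extracellular domain whose narrow entrances get frozen in place, limiting ion supply. Such proteins call for about a microsecond of free relaxation first. Our construct ends at the headgroups and opens straight into solution, so it has no such domain and the ordinary procedure applies.

1. Match the salt concentration, temperature and lipids to the recordings as closely as possible, because each can affect conductance.
2. Restrain the backbone to the deposited model at 5 kcal/mol/Å². This keeps the pore from collapsing or distorting in the field while leaving side chains mobile.
3. Equilibrate until membrane area and pore water content are steady. Currents collected earlier would partly reflect how the system was assembled.
4. Set voltages of 0, ±100 and ±250 mV with E = V/Lz. Use the full box height for Lz, because the field acts across the entire periodic cell. The zero-voltage runs should show no net current beyond noise.
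5. Collect three or more independent 150 ns trajectories at each voltage. Lengthen them when few ions cross, since small counts give uncertain currents.
6. Obtain current from I = Q/t, where Q is the net charge carried through the pore in time t. Account for each ion's sign and direction so that reverse crossings cancel.
7. Fit positive and negative voltages separately, because a single line can conceal disagreement on one side. Report both conductances, their ratio and the variation among replicates beside the measured values.

If calculation and experiment differ, examine sampling, protonation states, ion parameters and whether the modeled pore represents the recorded state.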